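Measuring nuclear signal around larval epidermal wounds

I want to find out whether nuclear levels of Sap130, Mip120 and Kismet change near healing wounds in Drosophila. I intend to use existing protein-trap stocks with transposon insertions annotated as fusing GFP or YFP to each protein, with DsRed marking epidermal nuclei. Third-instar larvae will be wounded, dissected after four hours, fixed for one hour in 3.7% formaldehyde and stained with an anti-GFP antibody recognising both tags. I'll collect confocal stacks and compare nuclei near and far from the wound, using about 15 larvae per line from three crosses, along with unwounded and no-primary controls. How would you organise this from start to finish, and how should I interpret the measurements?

The stain reports accessible GFP or YFP, so its meaning depends first on what carries the tag. A misannotated trap would mislead, but these insertions are assigned to specific genes, and fluorescence generally requires in-frame splicing into an expressed protein. Nuclear localisation in unwounded epidermis would further support all three assignments. Wrong identity is therefore unlikely, and junction PCR is a reasonable stock check.

Wounds can also alter signal optically. Melanin absorbs light, the scab autofluoresces, and damaged cells lose their contents. These effects matter mainly at the plug and should be minor in intact nuclei beyond it. No-primary samples reveal background, although they retain native tag fluorescence, while DsRed reveals shadowing or nuclear damage. Without a real change, intact near and far nuclei should resemble the same positions in unwounded larvae.

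The design can proceed as planned. Cross each trap to the marker, wound a consistent dorsal segment, and dissect at four hours. Fix and stain controls alongside, then collect sequential channels at fixed, unsaturated settings. Segment epidermal nuclei using DsRed, exclude scab-covered or fragmented ones, and measure background-subtracted tag intensity against distance from the wound edge. Inspect DsRed separately before using it for normalisation. Calculate one near-to-far ratio per larva and compare it with matched unwounded positions.

Reduced tag signal with preserved DsRed indicates locally lower nuclear levels of the tagged protein, and increased signal indicates accumulation. Neither alone distinguishes altered synthesis, degradation or transport, or shows a requirement in healing.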